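Take a tube of rabbit antibody from the freezer, test it against parasites again, and you can get nearly the potency you got before. Now give new rabbits the very same vaccine. Their antibody may be two or three times weaker, and nobody knows why. Retesting that tube could never have told you.

Evolutionary biologists have a similar trouble when they look for faint gene flow using one sequence per species. Several small selections of species all say yes, and the complete set says no, possibly because population sizes are badly estimated. In each field, the reassuring repeats leave an influential choice untouched.

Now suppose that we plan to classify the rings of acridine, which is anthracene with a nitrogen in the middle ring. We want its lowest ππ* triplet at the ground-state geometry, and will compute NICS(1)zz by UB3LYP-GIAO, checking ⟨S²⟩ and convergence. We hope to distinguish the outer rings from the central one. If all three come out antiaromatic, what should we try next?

You might suggest tighter convergence, but that is thawing the same tube again. Our untouched choice is the functional, and it could make us abandon a real difference between the rings. More animals or more species have no counterpart here, so we must vary the theory.

We do know something about the parent hydrocarbons. In small acenes, UB3LYP makes the lowest triplet about 10–30 ppm more antiaromatic than full π-space CASSCF does, even with hardly any spin contamination, and the cause is unknown. That can turn a nonaromatic ring antiaromatic on paper. For acridine this is only a suspicion, so test it. Run CASSCF-GIAO with fourteen π electrons in fourteen orbitals, keeping the geometry and basis, and verify the state by symmetry and configurations. If the bias carries over, the values should fall, perhaps to near zero in the outer rings. If you can't afford that, run UHF, which usually errs the opposite way in the acenes, and trust only the labels that both methods give.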